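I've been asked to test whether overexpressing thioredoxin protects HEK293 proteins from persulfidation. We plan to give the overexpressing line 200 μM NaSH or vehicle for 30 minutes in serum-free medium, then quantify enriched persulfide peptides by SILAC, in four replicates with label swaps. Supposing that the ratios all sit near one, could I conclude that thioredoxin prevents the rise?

Labelling bias is the obvious worry, but the swaps cover that. What bothers me is that I'd be claiming to block a response I have only assumed, from a short exposure to something that can't make the modification directly. A stimulus that depends on an intermediate step may achieve little in the time allowed, and a response that never started looks just like one that was suppressed.

Here the stimulus is sulfide, which doesn't modify reduced thiols without an oxidation step. That is probably part of why this very pulse can leave almost no sites measurably raised in ordinary HEK293 cells. I could be crediting thioredoxin with a flat result that I'd have got anyway. Other labs do see total persulfidation rise in other cells after 1 to 24 hours of sulfide, and the difference is unexplained, so I need to check ours.

First I'll pilot NaSH against vehicle in the empty-vector line, beside 200 μM Na₂S₄ for 30 minutes as a positive control. I'll normalise to non-cysteine peptides in the unenriched input. If both donors give flat ratios, I'll troubleshoot the assay. If only polysulfide shifts them, NaSH offers no detectable rise to prevent, and I'll compare the two lines using Na₂S₄.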